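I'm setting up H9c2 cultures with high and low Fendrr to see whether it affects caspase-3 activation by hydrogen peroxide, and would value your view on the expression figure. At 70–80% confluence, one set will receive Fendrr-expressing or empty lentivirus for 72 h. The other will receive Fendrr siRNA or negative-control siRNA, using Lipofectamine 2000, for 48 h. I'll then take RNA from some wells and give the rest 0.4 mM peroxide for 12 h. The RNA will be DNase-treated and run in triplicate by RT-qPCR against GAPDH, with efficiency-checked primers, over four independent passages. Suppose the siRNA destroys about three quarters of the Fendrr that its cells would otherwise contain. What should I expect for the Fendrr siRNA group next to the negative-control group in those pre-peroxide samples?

My first thought is whether delivery itself could move the baseline. Lipofectamine stresses cells, and a stress-responsive long noncoding RNA might rise or fall with it. But the negative-control wells get the same lipid and RNA load for the same 48 h, so a shared shift divides out. To erase a fourfold knockdown, the Fendrr duplex alone would have to induce the gene about fourfold, which is unlikely, and your supposition already concerns what those transfected cells would otherwise contain. The lentivirus is in separate wells and doesn't enter this comparison.

Next I wonder whether the assay will report the loss faithfully. Fendrr may be scarce, so a little genomic DNA could set a floor and make the knockdown look shallower. That background would need to approach the remaining Fendrr signal to matter much, which is improbable after DNase treatment and easily seen in a no-RT well. GAPDH would have to differ twofold between the two siRNA groups to move the result by a cycle, and I see no reason for that in matched cultures harvested before peroxide.

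So I expect the Fendrr siRNA group to read about 0.25 with the negative control set to 1. That means Fendrr crosses threshold roughly two cycles later, with GAPDH essentially unchanged. As a rough guess, individual passages might fall between 0.15 and 0.4. I would plot the knockdown against its negative-control siRNA and the overexpression against its empty virus, each with its own baseline.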